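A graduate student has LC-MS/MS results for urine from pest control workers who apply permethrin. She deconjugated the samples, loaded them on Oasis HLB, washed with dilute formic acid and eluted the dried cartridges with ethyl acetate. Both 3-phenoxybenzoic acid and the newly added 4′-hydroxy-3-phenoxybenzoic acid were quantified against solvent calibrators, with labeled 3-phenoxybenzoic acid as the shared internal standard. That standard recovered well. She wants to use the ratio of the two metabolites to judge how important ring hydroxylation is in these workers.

**Question 1. Would a small ratio show that hydroxylation is minor?**

It would not. With an acidic wash and ethyl acetate, HLB can lose about nine-tenths of the phenolic metabolite while recovering its relative well. The shared standard misses that loss, so extraction alone could shrink the ratio tenfold. This estimate rests on little evidence and needs checking.

**Question 2. How should she check it?**

She should spike pooled urine with labeled versions of her analytes, three aliquots before extraction and three afterwards, on both HLB and Bond Elut Plexa, alongside blanks. Percent recovery is 100 × pre-extraction spike area / post-extraction spike area. Plexa may recover the phenolic acid completely, but it can lose polar neutrals that HLB recovers, so each analyte needs testing.

**Question 3. What makes the ratio reportable?**

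She should re-extract stored urine on the better sorbent, giving each metabolite its own labeled standard. She should also divide post-extraction spike area by solvent standard area in dilute and concentrated urines, because ion suppression can hide even a fully recovered compound. Control spike levels then follow from that factor multiplied by recovery.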